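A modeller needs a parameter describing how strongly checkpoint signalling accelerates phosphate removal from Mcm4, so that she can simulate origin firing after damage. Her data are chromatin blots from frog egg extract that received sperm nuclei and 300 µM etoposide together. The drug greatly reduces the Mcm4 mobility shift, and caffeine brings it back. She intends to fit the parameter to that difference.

Repeat the experiment with etoposide added about 30 minutes after the sperm, once nuclei have visibly formed, before fitting anything.

To see why, let Cdc7 phosphorylate Mcm4 with rate constant k, and let the phosphatase PP1 reverse this with rate constant p. In a simple two-state model, the phosphorylated fraction obeys df/dt = k(1 − f) − pf and settles at k/(k + p).

Cdc7 is normally in excess, so a checkpoint-driven rise in p barely moves f. Etoposide present during decondensation, however, traps topoisomerase II, stunts nuclei and reduces bound Cdc7 independently of the checkpoint. A large drop in f therefore probably requires both lower k and higher p. Caffeine rescues f by lowering p alone, and a fit assuming constant k overestimates the acceleration.

To isolate p, inhibit Cdc7 with 50 µM PHA-767491 at 60 minutes and compare three-minute decays with and without etoposide.

The timing evidence is qualitative and differs among laboratories, so first compare nuclear size and Cdc7 after early and late addition, with and without 5 mM caffeine.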